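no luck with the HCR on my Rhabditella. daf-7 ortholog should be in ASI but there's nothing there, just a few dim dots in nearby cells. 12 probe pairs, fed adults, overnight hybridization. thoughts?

My best bet is too little signal, from only 12 pairs and possibly poor permeabilization. But those dots could be real, since expression in ASI is a prediction from elegans and may not hold in Rhabditella.

The quickest test is one run with an abundant Rhabditella neuronal transcript in a second channel, also using 12 pairs, plus a sample with hairpins but no probes. Include fed L1s and L2s, which are usually easier to permeabilize and express daf-7 well in elegans.

- If the control is bright but daf-7 stays dim, raise the probe concentration about fivefold, from the usual 4 nM to 20 nM, and amplify overnight. Expand to 20 or more pairs if the transcript allows, using the UTRs, and check that the probes match your isolate.
- If the control is weak too, work on the cuticle. Try freeze-cracking or a proteinase K series at half, twice and four times your current dose. If nothing helps, try fresh hairpins, snap-cooled separately, and confirm that they match the initiators.
- If the dots also appear without probes, they are autofluorescence or hairpin background. Put daf-7 in far red and lengthen the washes.
- If the dots need probes and recur in the same bilateral cells across animals, take them seriously. Split the pairs into odd and even sets on different amplifiers, ideally after expanding the set. Both colors in the same cells would be good evidence of expression.

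Also consider how you are naming ASI. Positions shift between species and with fixation, so a nearby cell could be the one you want. Compare your DAPI stacks with DiI-filled live animals, since the dye won't reliably survive permeabilization. Dye uptake can change too, though. From front to back, the dorsal filled trio is ASK, ADL, ASI in elegans, but probably ADF, ASK, ADL in Pristionchus pacificus. Rhabditella may match neither, so first find ADL by its axon, which enters the nerve ring laterally and branches, then consider both filled and unfilled neighbors as ASI candidates.

If larvae are blank despite a good control, run RT-PCR on both stages and check the orthology with a gene tree before buying more probes. You may have a scarce transcript or the wrong paralog.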